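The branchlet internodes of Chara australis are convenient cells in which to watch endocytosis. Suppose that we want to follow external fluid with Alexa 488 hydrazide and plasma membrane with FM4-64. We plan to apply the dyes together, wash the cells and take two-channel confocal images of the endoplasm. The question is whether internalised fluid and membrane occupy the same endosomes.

Since a vesicle encloses fluid in membrane, a brief joint pulse might seem sufficient. In these cells, however, 10 minutes at room temperature and a 20 to 30 minute chase leave over two fifths of Alexa-positive endosomes without detectable FM4-64. That pattern alone is no basis for inferring sorting, because it depends heavily on the labelling protocol.

Apply 2 mM Alexa 488 hydrazide with 10 µM FM4-64 for 45 minutes on ice. Wash, then chase for about 40 minutes at room temperature. Cytoplasmic Alexa puncta are absent during chilling and accumulate after warming. For each cell, divide the number of double-labelled puncta by the total number of Alexa-positive puncta, and expect a value above 0.9. Report intensity correlation separately, as it can remain moderate.

The wall may hold the two dyes for different times, though this explanation is unproven. The improvement could also come from the longer loading and chase, with the ice itself being unnecessary. Because chilling may alter traffic, good overlap does not exclude real sorting. For routine co-labelling, use the 45 minute cold load and 40 minute warm chase.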